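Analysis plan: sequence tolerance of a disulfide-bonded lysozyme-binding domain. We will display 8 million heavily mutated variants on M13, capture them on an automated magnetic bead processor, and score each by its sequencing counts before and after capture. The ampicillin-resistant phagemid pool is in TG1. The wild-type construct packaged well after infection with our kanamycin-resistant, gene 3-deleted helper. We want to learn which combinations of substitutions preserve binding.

Input preparation. Enrichment scores require well-represented input phage, which the wild-type pilot cannot guarantee. Superinfected libraries can yield several logs less than their parent, possibly because phagemids encoding harmful variants spread among producers through F pili.

We will first superinfect small cultures of wild type, library and an equal mixture. A mixture far below half the wild-type titer indicates that the library suppresses other cells. If the library yields well, we will keep superinfection.

Otherwise, we will purify plasmid from TG1 grown without helper and electroporate it into F-negative DH5alpha previously transformed with helper DNA. Expected retention of N equally abundant variants among T transformants is 1 − exp(−T/N), so 24 million transformants retain about 95%. Recovered cells will grow overnight at 32°C in non-baffled flasks with 50 µg/mL ampicillin and 70 µg/mL kanamycin. Supernatants will be titered on TG1.

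Interpretation. We will sequence before and after packaging and calculate enrichment against packaged input, so that production losses are not scored as lost binding. Restored yield would prove neither correct folding nor the reinfection hypothesis.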